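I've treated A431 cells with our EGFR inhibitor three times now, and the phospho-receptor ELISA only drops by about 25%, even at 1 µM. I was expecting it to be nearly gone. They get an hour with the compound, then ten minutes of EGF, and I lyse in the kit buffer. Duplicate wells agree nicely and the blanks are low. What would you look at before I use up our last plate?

My best bet is that the ELISA is saturated. A431 cells have so much EGFR that even strongly inhibited samples can read near the ceiling. Use two strips to run leftover vehicle and 1 µM lysates neat, 1:10, 1:100 and 1:1,000. If the gap widens, use a dilution where the vehicle signal falls proportionally.

If it stays at 25%, blot those lysates for pTyr1068 and total EGFR before using more wells. A clear drop there points to the kit, so check which site it detects.

If the blot agrees, suspect the compound or treatment. Make fresh stock, starve overnight, dose without serum, and keep the inhibitor present during stimulation with 20 to 50 ng/mL EGF. Include 1 µM erlotinib or gefitinib. If only that works, your compound is the problem.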